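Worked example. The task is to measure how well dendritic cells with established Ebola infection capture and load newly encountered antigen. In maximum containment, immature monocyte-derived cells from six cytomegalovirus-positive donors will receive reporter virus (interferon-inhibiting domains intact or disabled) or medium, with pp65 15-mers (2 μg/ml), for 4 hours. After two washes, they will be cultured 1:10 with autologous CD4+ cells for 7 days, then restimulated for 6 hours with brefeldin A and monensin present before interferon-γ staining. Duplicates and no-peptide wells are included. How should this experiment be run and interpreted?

The peptides do more than supply antigen. As 15-mers, they can bind surface MHC class II directly, largely bypassing capture and processing. They are also present only during the first four hours, before much viral protein has accumulated. The washes then remove free peptide while leaving loaded complexes, so established infection never meets new antigen. Any later effect acts on cells that are already loaded.

The other reagents matter less. Peptide solvent, usually DMSO, should be dilute and shared between arms. Brefeldin A and monensin disturb antigen trafficking, but arrive a week after loading.

As written, the experiment measures how infection alters stimulation by preloaded cells, through maturation, survival and cytokines. A normal response would not show that capture is intact, and no-peptide wells cannot reveal this gap.

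Antigen should instead be added after reporter expression confirms established infection, using whole, low-endotoxin pp65 protein. A parallel peptide pulse at that same time controls for surface presentation and costimulation. Uptake of labelled protein should be measured in viable reporter-positive and reporter-negative cells, since bystanders could mask a defect. A protein response that falls relative to the peptide response indicates impaired capture, processing or loading, with the uptake measurement separating out capture.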